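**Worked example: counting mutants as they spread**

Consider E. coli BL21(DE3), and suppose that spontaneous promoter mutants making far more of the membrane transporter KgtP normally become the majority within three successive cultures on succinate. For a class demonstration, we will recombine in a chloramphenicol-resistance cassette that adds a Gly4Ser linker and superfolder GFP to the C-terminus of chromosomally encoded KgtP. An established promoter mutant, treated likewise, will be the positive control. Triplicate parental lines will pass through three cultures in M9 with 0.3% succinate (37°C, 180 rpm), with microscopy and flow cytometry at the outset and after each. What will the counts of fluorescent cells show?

Because the fusion is made from the native kgtP promoter, each cell's fluorescence reports how much transporter it contains. Parental cells should be dim, perhaps barely above autofluorescence. A cell that acquires a strong promoter mutation will make much more KgtP-GFP and pass that brightness to its descendants. We can set the cytometer's gate between the starting population and the tagged positive control.

The mutants spread only because extra KgtP helps them take up succinate, so we should ask whether the tag could remove that advantage. It would have to substantially disrupt folding, membrane insertion or transport. KgtP is a major facilitator transporter with its C-terminus in the cytoplasm, where GFP folds well, and such proteins usually tolerate a tag there. The flexible linker and superfolder variant also favour a working fusion, and the insertion leaves the promoter untouched. Moreover, parent and mutant carry the same tag, so a modest loss of activity would still leave the mutant with far more transport capacity. That might shift the timing a little without changing which cells win. We have no particular reason to expect a severe defect, and the positive control's growth on succinate would already reveal one.

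Mutants begin rare, so they can multiply many times before becoming a visible fraction. The three lines may reach that point at different times, depending on when their mutations arose.

The counts should therefore show almost no bright cells at the outset, followed by a distinct bright population that expands over successive cultures and becomes the majority by about the third. Under the microscope, more and more cells will have green outlines, resembling the positive control, which stays bright throughout.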